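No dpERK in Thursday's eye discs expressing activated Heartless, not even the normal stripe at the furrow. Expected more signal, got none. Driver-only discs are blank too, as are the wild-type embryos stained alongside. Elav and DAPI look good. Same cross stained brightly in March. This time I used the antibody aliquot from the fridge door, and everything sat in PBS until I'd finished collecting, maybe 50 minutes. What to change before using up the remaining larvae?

The 50 minutes in PBS is my best bet, since ERK loses its phosphates within minutes while Elav survives. The fridge-door antibody comes next, and becomes the favorite if the embryos were fixed promptly.

- Dissect in cold PBS in batches of five minutes or less, transferring straight into fresh 4% formaldehyde for 20 minutes. Phosphatase inhibitors are useful insurance.
- Use a frozen dpERK aliquot at March's dilution, and check that its secondary works with another primary.

Before spending experimental larvae, split promptly fixed wild-type discs between the old and fresh aliquots. A furrow stripe with both blames the delay, while a stripe with only the fresh one condemns the old aliquot. If both stay blank with a proven secondary, order new primary and try 8% formaldehyde.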